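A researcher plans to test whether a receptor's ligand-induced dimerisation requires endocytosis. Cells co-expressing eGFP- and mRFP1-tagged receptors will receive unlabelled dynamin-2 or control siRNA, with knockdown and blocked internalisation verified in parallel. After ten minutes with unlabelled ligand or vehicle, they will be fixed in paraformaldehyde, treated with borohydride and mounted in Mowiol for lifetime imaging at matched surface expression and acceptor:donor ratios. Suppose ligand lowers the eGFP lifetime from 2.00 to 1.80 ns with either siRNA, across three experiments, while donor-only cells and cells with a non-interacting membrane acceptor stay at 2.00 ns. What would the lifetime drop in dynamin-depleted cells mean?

Start with whether the shorter lifetime represents energy transfer. The apparent efficiency is 1 − 1.80/2.00, or 10%. Fixation, borohydride and the refractive index of Mowiol can all influence eGFP fluorescence, and residual autofluorescence can contribute a short component. However, donor-only cells undergo the same processing and remain at 2.00 ns, while neither ligand nor siRNA carries a dye. The drop therefore depends on the acceptor-tagged receptor.

Next, consider whether transfer reflects association or crowding. Matched surface expression and acceptor:donor ratios, together with the unchanged non-interacting control, argue against random encounters across the membrane. Receptors could still gather in stalled coated pits that exclude the control protein. But pits occupy little of the surface, and a 10% average from crowding alone would require much of the donor population to be packed very densely. It would also have to match the value in control cells, where pits turn over normally. Association is the simpler explanation, although lifetime cannot distinguish dimers from larger assemblies or rearranged pre-existing pairs.

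Then ask whether residual endocytosis could supply the signal. Knockdown is never complete, but internalisation itself has been shown to be blocked. A small escaping fraction would contribute few photons, particularly since quenched donors are dimmer, and could hardly reproduce the whole shift.

Finally, equal lifetimes could conceal a difference if the response has already reached its plateau by ten minutes. Depleted cells might have arrived there more slowly. That limits claims about rate, but the question concerns requirement, and a process that needed endocytosis should be substantially reduced when uptake is blocked. Here it reaches the same size in three experiments.

The drop means that ligand still brings the tagged receptors into close association when internalisation is prevented. With good confidence, dimerisation as reported by this assay does not require dynamin-2-dependent endocytosis and can occur at the plasma membrane within ten minutes. The planned controls are sufficient for that conclusion.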